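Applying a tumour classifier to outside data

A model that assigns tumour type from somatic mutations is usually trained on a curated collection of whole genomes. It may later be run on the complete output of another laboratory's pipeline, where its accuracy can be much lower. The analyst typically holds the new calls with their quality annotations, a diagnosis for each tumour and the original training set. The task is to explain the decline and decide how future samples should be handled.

Call files arise in two stages: software proposes variants, and filters mark the doubtful ones. The rejects are easily mistaken for miscellaneous noise, yet sequencing and alignment can repeat one mistake in the same context in every sample. That mistake alone can account for around four-fifths of the accuracy that filtering would restore, probably because it distorts both the spectrum and the regional mutation density. Search for it first.

1. With the model unchanged, measure unfiltered accuracy, U, and filtered accuracy, F, on the same tumours.
2. Rank the 96 trinucleotide classes by their excess in rejected calls over passing and training calls, matching tumour types.
3. Examine the leaders for a shared context, particularly single-base repeats.
4. Exclude one candidate's rejected calls at a time, and measure accuracy, R. Its share is (R − U) / (F − U).
5. Verify in reserved tumours, against an equally large removal of other rejects.

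The evidence for this size of effect is slim, and it may not extend to exomes, other platforms or germline contamination. Measure the share locally, and apply every filter in routine use.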